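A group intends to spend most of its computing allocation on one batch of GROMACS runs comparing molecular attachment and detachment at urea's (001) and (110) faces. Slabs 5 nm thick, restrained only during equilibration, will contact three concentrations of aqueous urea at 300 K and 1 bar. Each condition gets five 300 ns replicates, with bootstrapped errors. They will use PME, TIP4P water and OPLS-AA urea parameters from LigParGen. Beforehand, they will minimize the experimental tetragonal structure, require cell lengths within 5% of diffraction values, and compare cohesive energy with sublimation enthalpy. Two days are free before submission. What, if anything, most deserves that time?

Attachment and detachment at a named face are meaningful only if the model keeps the crystal structure that defines that face. The planned checks do not establish this. Minimization finds a nearby local energy minimum without thermal motion, and can preserve the experimental symmetry even when that arrangement would rearrange at 300 K. A reasonable cohesive energy measures overall binding, but says little about competing packings or the free energy of dissolution.

This gap matters because LigParGen supplies generic parameters that were not fitted to urea's crystal. The lattice depends on directional hydrogen bonds and is sensitive to charges and amide torsions. It could distort, disorder or dissolve too readily despite acceptable minimized cell lengths. Failure is not certain, but restraints would conceal it throughout equilibration, so it would first appear after the allocation had been committed.

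The remaining concerns have weaker claims on the two days. PME is appropriate, and TIP4P is a conventional partner for OPLS-AA. A 5 nm slab should have a bulk-like interior if the lattice is stable. Five 300 ns replicates offer a reasonable prospect of sampling molecular exchange for such a small, soluble compound. More replicates or better error estimates would not help if every trajectory described the wrong solid.

The time should go to a short unrestrained pilot of both solvated slabs at 300 K and 1 bar, using the production settings and the highest planned concentration, with the box dimensions free to relax independently. Run for tens of nanoseconds, following lattice spacings, molecular orientations in the core and the number of crystalline layers. Surface exchange or gradual retreat is expected, whereas core rearrangement or loss fast enough to consume a slab within 300 ns is disqualifying. If both slabs retain a tetragonal core and persistent faces, submit the batch. If either fails, hold the submission, switch to urea parameters developed for crystal and solution together, and require them to pass the same pilot.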